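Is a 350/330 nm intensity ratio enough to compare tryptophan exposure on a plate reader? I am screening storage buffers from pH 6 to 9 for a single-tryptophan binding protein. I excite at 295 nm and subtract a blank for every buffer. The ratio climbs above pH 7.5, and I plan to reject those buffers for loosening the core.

The ratio alone cannot show that. Certain protein tyrosines ionize in this range, and the resulting tyrosinate absorbs your 295 nm light and emits around 340-345 nm. This can lift the ratio while the core stays intact, and buffer blanks cannot remove it. Add wells containing an equal concentration of a mutant lacking tryptophan in every buffer. If they read like blanks, interpret your ratio as usual. If they glow, label the site with 7-azatryptophan and examine it using 310 nm excitation and 380 nm detection, with unlabelled protein as a negative control.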